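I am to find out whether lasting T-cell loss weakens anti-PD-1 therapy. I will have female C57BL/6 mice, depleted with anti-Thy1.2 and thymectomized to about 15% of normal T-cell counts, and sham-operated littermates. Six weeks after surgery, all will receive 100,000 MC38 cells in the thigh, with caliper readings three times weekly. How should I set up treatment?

Surgical stress is the obvious objection, but both groups have an operation and six weeks to recover.

What occupies me more is that I get to choose how hard a task the weakened system faces. A small task can be finished on a fraction of normal capacity, and an overwhelming one defeats even full capacity. Either makes unequal groups look alike.

Here the starting tumor size sets the task. The surviving T cells still work, and just-palpable MC38 can respond even in severely depleted mice. If I treat early, I could report that lymphopenia is harmless. If I wait, the shams may stop responding too, although laboratories disagree about that, so I need to check in our mice.

I will therefore pilot anti-PD-1 against isotype at several starting sizes, including 100–200 mm³, in both hosts. If one size separates them, I will use it.

If none does, I will pilot chemoradiotherapy at 100–150 mm³. All four arms get 12 Gy locally and 4 mg/kg intraperitoneal cisplatin on day 0, then antibody or isotype at 10 mg/kg on days 2, 5 and 8. This can let shams benefit while severely lymphopenic mice do not. I will commit the main cohort once shams show temporary slowing from chemoradiotherapy and a clear further gain from anti-PD-1.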